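A perception researcher would naturally assume that two questions about one illusion can be averaged. Brush someone's visible hand alongside a rubber one, and both feel touched and owned. Use a wrong-sided rubber hand, though, and ownership falls while touch persists. The average dilutes that fall and can hide it.

Now take thawed cartilage beads. Moving them directly into serum-free medium can kill their outer cells, probably osmotically, but the living interior keeps overall viability reassuringly high. Each summary hides a local change among things that haven't changed.

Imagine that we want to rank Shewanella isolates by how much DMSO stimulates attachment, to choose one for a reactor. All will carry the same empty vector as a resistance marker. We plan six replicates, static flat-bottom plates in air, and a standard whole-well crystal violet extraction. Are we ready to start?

Look at what gets combined. Two communities yield one number, and whichever stays constant will flatten the other's response. Our bottom film is like ownership, or the bead's surface, and our air–liquid ring is like touch, or its core. An excellent responder with a thick ring could come last.

So we need a change first. Anaerobic respiration can add biofilm mainly at the bottom, and an empty plasmid can build enough ring to obscure a twofold gain. We can't assume that it affects all isolates equally. Include each isolate without plasmid, with and without DMSO. Photograph the side and underside before dissolving the stain, score both regions, and rank on the bottom response.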